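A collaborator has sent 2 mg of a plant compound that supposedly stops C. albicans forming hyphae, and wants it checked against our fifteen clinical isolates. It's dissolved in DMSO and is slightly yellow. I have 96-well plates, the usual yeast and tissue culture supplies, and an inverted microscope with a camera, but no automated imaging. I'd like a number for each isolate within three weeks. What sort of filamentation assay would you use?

I'd run a 96-well germ tube assay and score photographs, because short, early hyphae are easy to count and the yellow colour won't interfere.

- Grow yeast overnight in YPD at 30 °C, wash, and seed 10,000 cells per flat-bottomed well in a final 100 µL of warm RPMI buffered with MOPS to pH 7. Don't substitute serum-free DMEM without checking your isolates in it, as vaginal ones, at least, often make too few hyphae there to show inhibition.
- Add compound at the start, keeping DMSO equal throughout and ideally at 0.5% or less. Include a DMSO control for every isolate, and SC5314 if available.
- Incubate for three hours at 37 °C, then add formaldehyde to about 4% without washing, which would remove yeast preferentially.
- Score at least 100 cells per well from coded images in Fiji, counting unconstricted tubes longer than the mother cell.

Use week one for a twofold series on one strain, from about 100 µg/mL down. Then test all fifteen in duplicate on three days at the lowest dose giving roughly 80% inhibition. Even at 100 µg/mL that takes 0.9 mg, so aliquot the stock and keep it dark. Report percent inhibition against each isolate's own control, flagging poor germinators. If the compound is potent, five doses giving an IC50 will separate isolates better.

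Check yeast growth at 30 °C at your chosen dose, with compound-only blanks, since toxicity also prevents hyphae. If RPMI induces poorly, add 10% serum, though it may bind the compound. If tubes merely shorten, measure length instead.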